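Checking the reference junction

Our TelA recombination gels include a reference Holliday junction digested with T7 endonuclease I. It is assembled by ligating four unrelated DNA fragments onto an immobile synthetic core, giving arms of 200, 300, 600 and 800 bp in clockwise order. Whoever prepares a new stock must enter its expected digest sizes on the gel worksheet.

The usual prediction pairs neighbouring arms, which can miss the dominant single arms from junctions that hyperactive TelA makes at inverted repeats. This reference is assembled from unrelated arms, so use the usual prediction.

1. Enter 500 and 1,400 bp, because cutting two opposing strands leaves two arms per product.
2. Add 900 and 1,000 bp, because the other strand pair can be cut instead.
3. Run digested and untreated samples on a native gel to confirm that these products depend on the nuclease, and accept the stock if they do.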